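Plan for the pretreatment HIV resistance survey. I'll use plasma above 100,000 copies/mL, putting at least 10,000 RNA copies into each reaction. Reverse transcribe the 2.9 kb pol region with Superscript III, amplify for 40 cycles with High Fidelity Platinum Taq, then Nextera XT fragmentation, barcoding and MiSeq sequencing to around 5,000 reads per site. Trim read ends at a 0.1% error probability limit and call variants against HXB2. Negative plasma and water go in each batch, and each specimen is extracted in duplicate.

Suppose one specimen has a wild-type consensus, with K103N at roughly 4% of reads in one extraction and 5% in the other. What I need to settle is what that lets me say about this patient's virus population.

A viral RNA molecule waits in plasma, is extracted, and is then copied. Along the way it may break, but it no longer replicates or faces drug selection, and breakage does not favour either version of codon 103. Many molecules will never yield a full 2.9 kb cDNA, so sampling could distort the proportion. Yet even 10% recovery leaves about 1,000 templates, roughly 45 of them mutant, and the agreeing extractions argue against a severe bottleneck.

The molecule could instead acquire K103N during copying or reading. This requires a particular transversion, A to C or T. A reverse transcription or first-cycle error affects only one lineage among many, and accumulated PCR and sequencing errors should give roughly a few tenths of a percent at most, even in this A-rich stretch. The observed 200 to 250 reads are at least tenfold higher, twice independently. Stray molecules from another specimen are also unlikely at that level in both extractions with clean negatives.

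The patient therefore carries a real K103N minority, roughly 4 to 5% of circulating virus at sampling, which Sanger sequencing would usually miss. It confers efavirenz and nevirapine resistance and raises the risk of failure on those drugs, although it does not establish whether the variant was transmitted or selected by earlier exposure.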